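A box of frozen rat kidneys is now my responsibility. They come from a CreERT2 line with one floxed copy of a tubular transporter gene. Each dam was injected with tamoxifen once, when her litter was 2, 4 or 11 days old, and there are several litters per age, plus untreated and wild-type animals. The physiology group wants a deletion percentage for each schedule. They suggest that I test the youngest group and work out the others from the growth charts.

Growth charts could mislead me badly. For Pkd1 in mouse kidney, measured deletion can slide from tens of percent in newborns to around 1% in the second week, much faster than pups gain weight. That picture rests on little evidence, its cause is unknown, and rats may differ. I need direct measurements.

First, I'll assay the transporter locus at all three ages, in Cre-positive flox/+ animals from every litter, because litters can differ greatly. A reporter would not necessarily follow this gene.

Next comes duplex droplet digital PCR, with about 100 ng DNA per 25 µL, one amplicon within the floxed stretch and one beyond it. Calling their ratio R, and the wild-type ratio R0, I get percent deletion from 200 × (1 − R/R0). For flox/flox animals the multiplier would be 100.

Then I'll find the noise in undeleted controls. A ratio standard deviation of 0.02 corresponds to four percentage points, enough to hide the day 11 result. Anything within the noise gets reported as an upper bound, assuming no retained circles.

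That assumption matters because Cre releases the excised segment as a circle, which can linger and register as undeleted. Cell division should dilute circles, so the bias might vary with age, though that is untested. I'll confirm all three groups with an assay for the junction left on the chromosome, calibrated using recombined DNA diluted into unrecombined DNA.

For day 11, I'll budget for 1% or less. That means at most about 170 deleted copies among roughly 17,000 floxed copies per 100 ng. I'll merge wells to at least 100 positives for about 10% counting error.

Finally, each plate gets day 2 and untreated samples. If the physiologists need substantial deletion, I'll suggest piloting doses on day 1 or 2, expecting a plateau. They should compare phenotypes across ages only after checking that deletion matches.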